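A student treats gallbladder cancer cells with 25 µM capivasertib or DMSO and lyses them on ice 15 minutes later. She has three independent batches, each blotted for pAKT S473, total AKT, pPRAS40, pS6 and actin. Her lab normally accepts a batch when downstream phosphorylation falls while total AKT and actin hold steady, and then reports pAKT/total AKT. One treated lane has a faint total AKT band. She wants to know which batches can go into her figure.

**1. What would go wrong if she calculated all the ratios straight away?**

She could report a technical fault as increased phosphorylation. If poor transfer halves the total AKT signal, pAKT/total AKT doubles without any change in pAKT. The faint band needs checking before that batch contributes to the figure, just as her lab's rule demands.

**2. Could the drug account for the faint band?**

ATP-competitive AKT inhibitors can lower total AKT over many hours. After a day at this dose, she would have to allow for that loss and base acceptance on downstream inhibition with independently verified loading. Her cells were lysed after 15 minutes, however, which is too soon to expect appreciable loss of this long-lived protein. Steady total AKT is a reasonable requirement here, and she should keep it.

**3. How should she finish the analysis?**

First, she should confirm that the bands are unsaturated, subtract background and inspect actin for even loading. If every band in the suspect lane is weak, underloading or sample degradation is likely. If only total AKT is weak, she should look for a transfer bubble or uneven antibody coverage. In either case, she should rerun that lysate beside its vehicle control.

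Second, she should divide each band by actin and divide that value by the corresponding DMSO value.

Third, she should accept batches with reduced downstream phosphorylation and total AKT within the lab's normal variation. At this early time, pPRAS40 is the better guide because PRAS40 is a direct AKT substrate, whereas pS6 may lag.

Finally, she should calculate pAKT/total AKT for each accepted sample, divide by the matched DMSO ratio, and plot the individual batches with their mean. A rise would fit capivasertib's usual action, since the drug-bound kinase can accumulate phosphorylation while remaining inactive.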